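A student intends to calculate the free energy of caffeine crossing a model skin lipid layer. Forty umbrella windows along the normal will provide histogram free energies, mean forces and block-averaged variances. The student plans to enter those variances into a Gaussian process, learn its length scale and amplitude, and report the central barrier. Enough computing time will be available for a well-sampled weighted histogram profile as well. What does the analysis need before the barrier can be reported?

**1. Which part of the plan needs checking, and why?**

The student should check the decision to hold the noise constant while learning the kernel. For nonaarginine at a bilayer, that choice collapses the length scale and raises profile error about sixfold. The effect is known in one dimension with a squared exponential kernel, diagonal noise and leave-one-out scoring. Caffeine in skin lipids is a different system, so it calls for a comparison, even with block-averaged variances.

**2. How is a fit with inferred noise carried out?**

Construct K for values and derivatives from k = w² exp[−(x−x′)²/(2ℓ²)]. Set C = K + blockdiag(σf²I, σd²I), with 10⁻⁸ diagonal jitter. All histogram values share σf, and all forces share σd.

Start with broad normal priors on the four log parameters, scaled to the spacing, energies and forces, and admitting noise much larger than sampling error. Let H identify each histogram value's window, with zero rows for forces. Then P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹ marginalizes the offsets. For data y, the log target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors.

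Run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws. Accept them when R̂ is below 1.01, effective sample sizes exceed 200 and no divergences persist. Average the profiles, and obtain their covariance by adding the covariance of the conditional means to the average conditional covariance. Verify that dropping data widens the band, remembering that it still tends to be too narrow.

**3. Which fit should supply the barrier?**

Repeat the calculation with the noise fixed, altering nothing else. Examine both length-scale distributions for several modes or values far below the window spacing, and compare both curves with the weighted histogram profile. Fixed noise is acceptable only if the fits agree without collapsing. The student's default should be the barrier from the inferred-noise fit.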